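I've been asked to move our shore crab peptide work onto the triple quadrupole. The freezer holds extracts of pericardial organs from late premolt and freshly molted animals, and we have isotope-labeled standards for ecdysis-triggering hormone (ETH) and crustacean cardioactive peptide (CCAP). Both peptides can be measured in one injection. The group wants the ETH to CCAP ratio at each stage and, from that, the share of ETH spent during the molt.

My labeled standards correct for what happens after spiking, but they cannot account for tissue left in the crab. That matters because ETH sits mainly on the anterior and posterior bars, which are easily torn away when the organs turn transparent and fragile near the molt. Incomplete recovery alone can look like roughly 95% depletion.

Would the ratio rescue me? It would not, since CCAP also fills the ventral trunks, where ETH is nearly absent. Losing the bars collapses my numerator and barely moves my denominator. A useful recovery marker has to sit where ETH sits.

I therefore need fresh material. I'll map both peptides by double immunolabeling, score the bars before extraction, reject organs on anatomy alone, and tally rejections by stage. Running whole and deliberately trimmed organs from one stage will show me the size of the artifact. Only intact organs will enter the stage comparison, and evidence of secretion must come from closely staged hemolymph.

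For the unscored freezer extracts, I'll report pmol recovered per organ, note that tissue loss could explain any difference, and give no percentage.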